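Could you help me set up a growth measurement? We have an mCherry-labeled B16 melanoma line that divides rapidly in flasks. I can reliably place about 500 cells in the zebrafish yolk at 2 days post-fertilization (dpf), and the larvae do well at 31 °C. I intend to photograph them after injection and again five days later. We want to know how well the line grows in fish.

Add a second site and photograph every day. Yolk grafts may expand, stall, or shrink even when the cells thrive elsewhere, and two photographs can miss a growth phase entirely. B16 may approach twice its starting burden by day 3, then fall abruptly at 5 to 6 dpf. That expectation rests on one model, and labs get different results, so check it yourself.

1. Pilot the yolk alongside the perivitelline space, matching cells and temperature.
2. Calculate burden B as projected tumor area × mean fluorescence intensity, summed over all deposits. Verify that it is proportional to known injected cell numbers.
3. Plot 100 × B(t)/B(0) against both larval age and days since injection.
4. If a peak appears, fix that day for the main experiment. Report B(peak)/B(0) for net growth and B(final)/B(peak) for persistence. Otherwise, use B(final)/B(0).
5. If burden falls, compare a tolerated dexamethasone dose with vehicle. Rescue favors host rejection without identifying the cells responsible. Without rescue, check drug effectiveness, larval health, and reporter loss.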